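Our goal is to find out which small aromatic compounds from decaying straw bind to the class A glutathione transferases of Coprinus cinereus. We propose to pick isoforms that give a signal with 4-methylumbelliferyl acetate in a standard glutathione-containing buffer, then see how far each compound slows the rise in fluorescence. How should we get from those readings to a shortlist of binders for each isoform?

Begin with what produces fluorescence. At glutathione concentration g, the observed initial slope is S(g) = B(g) + E(g), where B is cleavage without enzyme and E is the enzyme's contribution.

Glutathione itself cleaves the ester, so B changes with g and needs its own enzyme-free blank in each condition. Nor is E(0) necessarily zero, since these enzymes work slowly without glutathione. At 5 mM, some isoforms accelerate and others become undetectable, so selecting in glutathione alone discards active candidates. Calculate E = S − B at both 0 and 5 mM, and count either clearly positive value as activity.

For isoforms with measurable E(0), inhibition is 1 − E(0, with compound)/E(0, without compound), using matched blanks. Certain aromatics lower this rate in some C. cinereus isoforms, which may report binding. Quenching also lowers slopes, so test the compounds on the fluorescent product and confirm a few by an independent binding method, such as calorimetry.

Where those checks hold, try the screen without glutathione, using 2 µM enzyme, 0–500 µM ester and 0–10 mM compound, and shortlist the inhibitors.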